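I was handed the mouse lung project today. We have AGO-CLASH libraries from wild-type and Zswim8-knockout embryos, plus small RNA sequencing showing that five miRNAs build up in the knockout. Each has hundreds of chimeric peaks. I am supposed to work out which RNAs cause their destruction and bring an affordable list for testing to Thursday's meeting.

Ordinarily I would sort by chimera count, but that reflects expression, binding and ligation, so ordinary targets could bury a trigger. Decay usually needs extensive 3′ pairing to reshape AGO. I'll let chimeras establish contact and keep the small peaks.

After adding about 10 nucleotides upstream, I'll predict duplexes for UTR and noncoding RNA sites. I need a perfect seed, at most seven mismatches in a row after it, and at least six consecutive pairs within the miRNA's last 13 nucleotides. Both paired segments must have positive vertebrate phyloP scores.

The ordering matters most. I'll give RNAhybrid only the miRNA's 3′ region and put the most negative energies first.

That gives me about three candidates each for CRISPRi, in cells that express them and degrade the miRNA through ZSWIM8. Two guides must raise the miRNA without its passenger, and then I'll delete the site, with and without ZSWIM8.

I could miss unconserved or weakly paired triggers, and labs report mixed results, so before Thursday I'll check where known triggers land.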